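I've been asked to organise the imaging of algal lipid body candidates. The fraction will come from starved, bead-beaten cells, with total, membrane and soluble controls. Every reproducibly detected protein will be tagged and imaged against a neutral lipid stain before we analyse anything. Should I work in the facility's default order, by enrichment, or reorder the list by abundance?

Here is an indirect score standing ahead of a direct test. That loses unusual positives whenever low scorers are thrown out untested, as when root DNA that would amplify is binned for poor absorbance ratios. In crude lipid body fractions, an abundant coat protein can be wholly unenriched, so with limited slots I would let abundance alone earn a place.

But the loss requires somebody to be dropped, and we are imaging everybody. An unenriched coat protein will simply reach the microscope later, and the final set will be identical. I'll keep the facility's enrichment order, work through to the bottom, and call each protein by its colocalization with the stain.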